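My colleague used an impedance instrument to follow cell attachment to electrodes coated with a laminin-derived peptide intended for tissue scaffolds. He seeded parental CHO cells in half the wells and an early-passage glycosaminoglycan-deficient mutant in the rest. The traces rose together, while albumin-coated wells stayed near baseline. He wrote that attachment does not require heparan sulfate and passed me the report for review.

The conclusion depends on a phenotype he has not measured. An electrode sums the contributions of all the cells on it, so it cannot reveal whether some of the mutants make heparan sulfate. Such cells can be present at early passage and overrun a flask within weeks. Matching traces could therefore mean that he compared two largely positive cultures.

I asked him to rerun the plate and reserve part of each suspension, allowing about an hour in medium for recovery from trypsin. He should stain these portions for heparan sulfate with 10E4, include a viability dye and a secondary-only control, and inspect the flow cytometry histograms.

If the mutant has a positive population, he should plate 0.5–1 cell per well, verify single colonies under the microscope and stain around twenty clones. A negative clone and a positive sibling then go onto the electrodes, with early stocks frozen and staining repeated alongside later runs.

If instead the mutant is negative throughout and the parent positive, matching traces above background support his conclusion under these conditions.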